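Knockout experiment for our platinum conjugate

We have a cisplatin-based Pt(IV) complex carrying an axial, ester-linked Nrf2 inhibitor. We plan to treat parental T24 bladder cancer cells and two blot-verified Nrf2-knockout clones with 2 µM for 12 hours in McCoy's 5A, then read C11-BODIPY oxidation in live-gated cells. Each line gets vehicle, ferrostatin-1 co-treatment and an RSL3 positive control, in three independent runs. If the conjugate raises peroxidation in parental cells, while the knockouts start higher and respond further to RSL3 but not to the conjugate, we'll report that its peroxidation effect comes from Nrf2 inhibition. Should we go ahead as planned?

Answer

Your conclusion rests on the knockouts failing to respond, so it depends on how many ways they could stay flat. A saturated probe is one, given their higher baseline, but a further rise with RSL3 would show there is headroom. A clonal quirk is unlikely to appear in both clones. Live gating could discard the most oxidized cells, though substantial ferroptotic loss should show up as a shrinking live fraction that ferrostatin-1 rescues, which you will already have recorded.

What your controls don't cover is whether the knockouts unpack the drug. A Pt(IV) conjugate has to be reduced to shed its axial ligand, and, depending on your linker, the ester may also need hydrolysis before the inhibitor works. Nrf2 supports glutathione synthesis, NADPH production and the expression of several reductases and carboxylesterases. Deleting it could therefore remove the proposed target and slow activation at the same time, though results on such slowing differ between labs. Both clones would share that defect, and RSL3 would miss it because it needs no such activation.

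Ascorbate and glutathione in McCoy's 5A might reduce some complex outside the cells, and the knockouts will retain some reducing capacity. Neither guarantees equal exposure within 12 hours. If the peroxidation really comes from released platinum or an off-target action of the ligand, poorer release in the knockouts could produce exactly the pattern you intend to credit to Nrf2 inhibition. I can't say that will happen, but I'm fairly sure the present design cannot exclude it.

I would go ahead with one addition: measure intact conjugate and liberated inhibitor in all three lines by LC-MS, at an early point and at 12 hours, using your 2 µM dose. That also reveals any large difference in accumulation. If the knockouts contain comparable free inhibitor and still don't respond, your attribution is reasonably supported. If they contain much less, report only that the effect requires Nrf2, because you won't have separated its role as the target from its role in delivering the active drug.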